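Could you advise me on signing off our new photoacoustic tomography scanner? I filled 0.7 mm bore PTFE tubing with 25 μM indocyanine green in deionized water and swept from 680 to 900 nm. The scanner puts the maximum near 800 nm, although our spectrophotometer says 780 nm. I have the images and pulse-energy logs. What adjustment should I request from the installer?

The PTFE is what catches my eye. Aqueous indocyanine green sticks to it and seems to aggregate, which can redden the peak by around 20 nm and even out the bands. Adjusting the laser would then introduce an error.

First rescan alongside water and absorbance-matched copper and nickel sulfates in identical tubing. Look for a dye ring beside solid sulfate discs. Multiply each background-subtracted, whole-tube spectrum by copper's cuvette absorbance divided by copper's signal. If nickel then matches its cuvette curve and the dye still disagrees, leave the wavelengths alone and test different tubing.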